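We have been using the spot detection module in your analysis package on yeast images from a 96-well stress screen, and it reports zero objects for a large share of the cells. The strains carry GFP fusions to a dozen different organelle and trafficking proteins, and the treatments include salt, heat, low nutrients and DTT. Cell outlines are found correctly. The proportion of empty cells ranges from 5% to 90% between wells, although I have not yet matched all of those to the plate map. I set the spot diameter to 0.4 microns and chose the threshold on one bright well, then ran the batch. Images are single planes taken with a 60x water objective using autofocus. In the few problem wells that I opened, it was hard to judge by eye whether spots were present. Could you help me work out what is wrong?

Most likely, the threshold chosen on one bright well is too high for your dimmer fusions, although some zeros will be real. Match the results to the plate map first, because the pattern helps separate the causes.

- If zeros follow the strain, suspect brightness or shape. Set a threshold per strain relative to local background, and hold it constant across treatments. ER, vacuole membranes and mitochondrial tubules need segmentation or texture measurements instead.
- If they follow treatment, the protein may really have dispersed, or GFP may have dimmed as stressed cells acidified. Compare whole-cell intensity with untreated controls.
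- If they follow position or imaging order, check autofocus and the objective's water supply. Outlines survive blur that erases spots.
- If good wells still contain empty cells, the single plane is probably missing structures. Reimage through the cells at roughly 0.5 micron steps.

Check the pixel calibration too, since 0.4 microns is only about four pixels on a typical unbinned 60x setup. Before rerunning, try diameters of 0.4 to 0.8 microns and lower thresholds on a few bright and dim wells, using untagged cells, if available, to gauge false positives.

Where spots remain ambiguous by eye, increase the exposure or report each cell's background-subtracted intensity variation (standard deviation divided by mean), comparing cells of similar brightness.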